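Dear colleague,

A hurried analyst dismisses every CD45-positive cell in blood as a white cell. Some are tumour cells, which probably acquire that marker from white-cell vesicles, and so the tumour count comes out too low.

Similarly, the PCR pattern for Listeria serotype 1/2b also appears in other serotypes that have gained or lost marker genes, so they are misfiled. In both cases, an identifying badge has more wearers than its users expect.

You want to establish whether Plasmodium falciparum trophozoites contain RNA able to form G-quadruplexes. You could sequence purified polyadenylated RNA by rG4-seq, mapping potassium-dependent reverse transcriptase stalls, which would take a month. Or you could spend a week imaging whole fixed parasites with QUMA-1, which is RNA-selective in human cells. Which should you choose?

The imaging trusts one badge in a new population, where other wearers get counted too. Your equivalent of those tumour cells and misfiled strains is DNA. Much parasite staining is nuclear and DNase-sensitive, and only some is RNase-sensitive, so whole-parasite brightness overstates RNA.

Choose sequencing, using DNase-treated RNA and comparing 150 mM potassium with lithium. It shows capacity to fold, which is your question. If you also want pictures, digest parallel permeabilised slides for an hour at 37°C with DNase (about 0.12 U/µl) or RNases A and T1, beside a buffer control. Attribute to RNA only the QUMA-1 staining that RNase removes and DNase spares.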